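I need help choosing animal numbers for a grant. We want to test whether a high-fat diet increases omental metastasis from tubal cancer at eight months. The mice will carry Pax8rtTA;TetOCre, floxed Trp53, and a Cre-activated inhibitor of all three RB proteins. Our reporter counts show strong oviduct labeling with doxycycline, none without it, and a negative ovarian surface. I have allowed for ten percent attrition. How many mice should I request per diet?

Hold off on the number, because most of these mice may never reach eight months. Your driver can fire in thymic epithelium independently of doxycycline, despite a silent oviduct. With a pan-RB inhibitor, be prepared to lose nearly all animals to thymic overgrowth within a couple of months. Your counts omit an organ where this allele is especially dangerous.

First, section thymi from around six reporter mice that have never had doxycycline, alongside induced ones. Mark the epithelium with EpCAM and determine what share of it is labeled. The leak has little independent confirmation, so you need local data.

If there is labeling, run a small cohort of the full genotype, induced and uninduced, with humane endpoints for respiratory effort. Weigh and examine their thymi against Cre-negative littermates. Reporters alone cannot reveal overgrowth.

If overgrowth appears, neither extra mice nor less doxycycline will rescue the design. Budget for validating an Ovgp1-based Cre, or for grafting oviduct organoids recombined in culture into the ovarian fat pad. Then calculate group sizes from that model's metastasis frequency and attrition.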